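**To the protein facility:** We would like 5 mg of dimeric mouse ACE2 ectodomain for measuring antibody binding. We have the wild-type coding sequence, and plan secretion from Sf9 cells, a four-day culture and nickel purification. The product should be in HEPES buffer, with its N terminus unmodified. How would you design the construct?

**Reply:** Your design puts the tag at the C terminus of an enzyme that trims C termini, then leaves it for days. Reactive material keeps changing while held, and the original form gets undercounted. Platelets in citrated blood, for instance, clump on a mixer until a normal count looks low. Here, tagged protein could dwindle and mimic failed expression.

Human ACE2, a zinc carboxypeptidase, probably removes its own His tag during culture. The pocket mutation T371W preserves it and gives about 10 mg/L, against 1 mg/L or less with EDTA protection. For mouse, this is only a suspicion. We suggest piloting wild type beside the equivalent mutant, blotting for both ACE2 and His. If only the mutant keeps its tag, scale it up without EDTA.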